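Can cells go short in rich surroundings? Fly cells overproducing the signalling protein Hedgehog can. Its maturation consumes cholesterol, which they cannot make, and even complete medium may provide too little. Immature protein stays inside, so the cells seem poor at releasing it until cholesterol is added.

Likewise, Erwinia bacteria mixed into yeast paste drive fly larvae away when the paste sits on nutrient agar, but not on plain agar. They probably need fresh nutrients to produce their repellent. Each time, apparent inability reflects provisions that only looked sufficient.

**Exercise**

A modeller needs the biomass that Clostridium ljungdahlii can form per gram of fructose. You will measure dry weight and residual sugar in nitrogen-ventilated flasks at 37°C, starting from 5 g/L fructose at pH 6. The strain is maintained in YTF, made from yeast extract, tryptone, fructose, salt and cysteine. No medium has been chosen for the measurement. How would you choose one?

**Solution**

A yield per gram of fuel presumes that fuel runs out first. If something else does, the number describes the recipe. YTF corresponds to the complete medium and the yeast paste, and metal for this anaerobe's enzymes corresponds to cholesterol. Because deprived cells go on consuming sugar, the yield would read low even with no fructose left.

For this strain, YTF is known to lack sufficient iron, at a cost of about 40% of the biomass. General enrichment, which serves for Erwinia, is a poor remedy, since doubling both extracts only delays the shortage. Titrate the single ingredient, as one does for Hedgehog.

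From one preculture, inoculate YTF with 0, 5, 10 and 20 µM added iron(II), plus sugar-free controls to account for growth on the extracts. Measure yield at a dose where sugar consumption keeps quickening until none remains, expecting to need about 20 µM.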